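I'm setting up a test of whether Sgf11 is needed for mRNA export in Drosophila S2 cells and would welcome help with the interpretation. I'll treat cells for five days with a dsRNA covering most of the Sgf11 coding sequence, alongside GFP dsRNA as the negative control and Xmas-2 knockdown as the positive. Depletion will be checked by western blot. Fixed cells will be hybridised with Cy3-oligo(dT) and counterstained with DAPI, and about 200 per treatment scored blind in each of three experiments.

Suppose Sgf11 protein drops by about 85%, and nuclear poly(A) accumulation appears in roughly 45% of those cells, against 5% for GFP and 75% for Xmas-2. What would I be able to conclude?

The main alternative is off-target silencing, which neither GFP dsRNA nor the western blot excludes. A dsRNA of roughly 500 base pairs offers about 1,000 different 19-base sequences across both strands. Against roughly 30 million transcribed bases, with 2.7 × 10^11 possible sequences, that predicts about 0.1 chance matches. If around 1% of genes can produce this phenotype, the chance of hitting one is roughly one in a thousand. Partial matches raise that figure, but each siRNA is a small share of the pool. Repeats are the important exception and are easily checked in the sequence.

Timing could also matter. Five days allows roughly four or five doublings, enough for the observed depletion, but also for secondary effects, since poly(A) export takes only minutes to tens of minutes. Sgf11 belongs to SAGA, so altered transcription could contribute. That would change the mechanism while leaving the requirement intact.

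A ninefold rise over background, from 5% to 45%, therefore supports the conclusion that Sgf11 is needed for efficient bulk mRNA export in S2 cells. It does not establish a direct role, and the weaker phenotype than with Xmas-2 could simply reflect the remaining 15% of protein. Rescue with an RNAi-resistant construct would be useful confirmation.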